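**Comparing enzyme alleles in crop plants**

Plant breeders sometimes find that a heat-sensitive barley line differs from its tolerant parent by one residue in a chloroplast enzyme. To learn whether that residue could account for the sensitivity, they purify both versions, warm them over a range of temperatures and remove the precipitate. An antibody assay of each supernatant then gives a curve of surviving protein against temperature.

Heat-induced aggregation depends on a protein's surroundings as well as its sequence. Chloroplasts are densely filled with macromolecules that favour association, so alleles that behave identically in dilute buffer may differ when crowded. Heat both versions at equal concentration in plain buffer and in 30% Ficoll. Scale each curve to its matching unheated sample, find the midpoints, and subtract parent from variant in each medium. A more negative gap in Ficoll reveals a weakness that buffer understates. How commonly this occurs is unknown, so test each pair before dismissing an allele.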